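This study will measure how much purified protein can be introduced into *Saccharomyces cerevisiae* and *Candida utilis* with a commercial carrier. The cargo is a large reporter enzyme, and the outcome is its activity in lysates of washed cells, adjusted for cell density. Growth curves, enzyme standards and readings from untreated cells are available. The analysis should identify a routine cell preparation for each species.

A hasty report would blame low activity on the cell wall and recommend spheroplasting. With the peptide carrier Xfect, these yeasts acquire about as much β-galactosidase activity with their walls as without them. We will therefore use intact cells, although a small effect of wall removal cannot be excluded.

The primary comparison will be salt-free 10 mM MES, pH 6.0, against PBS. We will cross it with early-log and mid-log harvests from YPD, holding dose, cell density and exposure constant. For *C. utilis*, we expect early-log cells in MES to give two to three times the activity of the standard PBS procedure. The evidence covers few strains, so each species will be analyzed separately.

Every condition will have a peptide-free control. Before lysis, cells will receive 1% trypsin in PBS for five minutes at 37°C and a wash to remove surface enzyme. ONPG activity will be calculated as OD420/(minutes × assay volume in mL × OD600) and converted with the standards. We will select the condition with the greatest activity above its control, after assaying free enzyme in both buffers to distinguish better catalysis from better delivery.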